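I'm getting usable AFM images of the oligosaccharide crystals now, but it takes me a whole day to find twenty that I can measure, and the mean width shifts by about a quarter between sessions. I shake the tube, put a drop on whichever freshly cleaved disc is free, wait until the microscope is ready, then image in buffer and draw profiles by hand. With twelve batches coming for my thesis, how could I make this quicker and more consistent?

I'd fix the deposition first, because variable sampling, substrate and waiting time probably explain both the searching and much of the shift. Crystals of different sizes settle and stick at different rates, and may dissolve or regrow while the drop waits. Tip broadening is the next suspect, followed by where you place the profiles.

To separate these, remeasure some old images blind, then scan one disc with two probes. Changes on remeasurement point to analysis, while different widths with unchanged heights point to the tip. If both agree, blame preparation.

- Use one substrate and one buffer throughout, choosing mica if these are cello-oligomer sheets. On graphite, p-nitrophenyl-labelled ones can look soft and round, with plausible heights but unreliable widths. Other chains may differ, so if your discs include both, sort your old widths by substrate and compare one batch on each.
- Spend one session trying three concentrations, such as 0.01, 0.05 and 0.2 mg/mL, aiming for 10 to 30 separate crystals per field. If they are appreciably soluble, dilute and image in their own filtered supernatant.
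- Mix with ten gentle pipette strokes, immediately deposit 40 µL, cover for a timed 15 minutes, then rinse identically and keep wet. Start only when the microscope is nearly ready.
- If mica stays sparse, try treating it with 0.01% poly-L-lysine for five minutes and rinsing. For insoluble cello-oligomers, you can instead air-dry 60 µL at 4 mg/mL on 1 cm² of bare mica for 16 hours, rinse and rehydrate. Drying might alter them, so treat all batches alike and report it. If you get clumps, dilute further, since sonication can change the size.
- Keep the probe type, force and pixel size fixed, with at least ten pixels across a crystal. Scan a preset pattern of positions, automatically if possible, and use the optical view to avoid large aggregates.
- Batch process in Gwyddion, levelling with the crystals masked and extracting widths at a fixed fraction of their height. Decide beforehand to exclude overlaps and crystals cut by the frame, and check twenty against manual profiles.

For each batch, aim for about 100 crystals over three depositions, and use the deposition means to judge repeatability. Randomise batch order and image a stable reference sample every session to catch tip changes. Report height too, as it is much less sensitive to the tip. If widths still wander, negative-stain TEM can measure hundreds in a session, leaving AFM for thickness.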